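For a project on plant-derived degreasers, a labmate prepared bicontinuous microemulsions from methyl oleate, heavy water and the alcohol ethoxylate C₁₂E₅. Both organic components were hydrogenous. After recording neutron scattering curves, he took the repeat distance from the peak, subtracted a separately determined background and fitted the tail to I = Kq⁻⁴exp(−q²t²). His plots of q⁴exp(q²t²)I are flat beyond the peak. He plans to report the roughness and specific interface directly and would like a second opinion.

His analysis is appropriate, and he can proceed. This kind of fit becomes unreliable when the surfactant carries large hydrogenous sugar groups, as glucosides and rhamnolipids do. Such groups appear to contribute scattering of their own at high q, which pushes the fitted roughness down and the area up, and can leave no valid fitting region at all.

The degreaser contains C₁₂E₅, whose headgroup is a short ethylene oxide chain. The plant origin of the oil has no bearing on the issue. For an ethoxylate film with a clean plateau, a single diffuse boundary is a suitable description, and his separate background determination means the fit had no freedom to hide signal there.

He should finish by integrating q²I over q to obtain the invariant Q, using the same extrapolations and diffuseness treatment for every sample. The specific interface is then πφ(1−φ)K/Q, with φ the volume of oil divided by that of oil and water together. He can publish this and t as ordinary Porod results, stating the fit range and error bars. No further beamtime is needed.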